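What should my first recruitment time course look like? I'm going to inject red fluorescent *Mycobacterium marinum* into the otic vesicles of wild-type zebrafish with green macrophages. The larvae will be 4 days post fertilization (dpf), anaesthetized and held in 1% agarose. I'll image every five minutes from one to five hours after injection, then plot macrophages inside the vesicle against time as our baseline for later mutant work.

Best answer: Your graph will show admissions to a compartment, which you intend to read as movement towards a signal. Those can diverge whenever cells reach a border more easily than they pass it. Numbers then climb on the outside while the recorded curve hardly moves.

Whether that happens at the vesicle wall depends on the day you inject. At 3 dpf, an interior count is a useful measure. At 4 dpf, entry is reduced, so expect your movie to finish with macrophages gathered around the ear and possibly few within it. I can't give you a number or a mechanism, as the observations are qualitative. Your baseline will understate recruitment, and a defective mutant could later look normal beside it.

Frame the movies to include plenty of tissue around the ear, and film mock-injected siblings too. Use these first recordings to plot macrophage density against distance from the wall. Where the infected and mock curves join, set the outer limit of a counting band, and keep it for the mutant work. Plot interior and band counts separately, and take their sum, minus the mock mean, as your baseline. If you need a curve from the interior alone, inject a day earlier, at 3 dpf.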